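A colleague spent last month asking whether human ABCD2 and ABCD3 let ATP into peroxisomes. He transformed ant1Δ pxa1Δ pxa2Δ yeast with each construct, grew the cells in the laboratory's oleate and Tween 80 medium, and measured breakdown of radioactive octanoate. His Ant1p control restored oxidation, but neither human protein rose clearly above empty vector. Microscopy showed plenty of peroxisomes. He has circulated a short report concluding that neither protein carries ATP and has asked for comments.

Most people would first try longer induction or more oleate to strengthen the signal. Either would keep supplying the likely cause of the trouble. Oleate becomes oleoyl-CoA, a good substrate for both proteins and apparently a competitor of ATP. Washed cells still show the masking, and Ant1p cannot expose it because that carrier works on oleate.

The essential revision is to use ethanol as the carbon source and add no fatty acids. Such cells oxidize octanoate well enough for this test. He should proceed as follows.

1. Check that the constructs use a promoter that works without oleate, such as CTA1. Give the strains at least 24 hours in selective medium with 0.5% glucose.
2. Transfer them to 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, with supplements and 2% ethanol. Grow overnight at 28°C. Drop the Tween 80 as well, since it contains esterified oleate.
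3. Prepare matching cultures with oleate added back, including empty vector in both sets.
4. Wash and adjust to an OD600 of 1 in 9 g/L NaCl without glucose. Make a tenfold dilution into saline containing 10 µM [1-¹⁴C]octanoate and 50 mM MES at pH 6.
5. Incubate in sealed vials at 28°C for an hour, add perchloric acid, and capture CO₂ overnight in NaOH.
6. Add labelled CO₂ to acid-soluble products, divide by time and cell number, and subtract the matching vector rate. Competition predicts a larger difference without oleate.
7. Verify positives with peroxisomal ATeam, because oxidation also depends on CoA. Read cells in MES with 2% glucose, correct for background, and take the active sensor's 527/475 nm ratio minus the nonbinding sensor's. Confirm similar cytosolic ATP with a cytosolic sensor.

The revised report should remain cautious. Existing support for these two proteins comes from oxidation alone, competition is inferred from whole cells, and a new carbon source changes metabolism and expression too.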